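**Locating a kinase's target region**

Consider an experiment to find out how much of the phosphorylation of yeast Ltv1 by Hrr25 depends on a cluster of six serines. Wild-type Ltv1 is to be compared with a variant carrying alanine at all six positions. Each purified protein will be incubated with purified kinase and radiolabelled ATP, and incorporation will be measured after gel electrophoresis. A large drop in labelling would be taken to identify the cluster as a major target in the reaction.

Replacing a whole cluster can mislead when the readout is function in cells. Yeast carrying six-alanine Ltv1 grow, release the protein from pre-40S particles and process rRNA normally, even though a three-alanine version is defective. Functional tests therefore call for partial mutants.

The present experiment measures phosphate transferred to a purified protein. There is no particle to leave and no downstream process whose recovery could conceal the loss of sites. In this reaction, Hrr25 labels Ltv1 less when three serines are removed, and less still when all six are removed. The ordinary comparison of wild type with the full mutant is appropriate.

1. Purify both substrates by the same procedure and adjust them to equal concentrations.
2. Assemble matched reactions in a magnesium-containing kinase buffer, with the same amount of Hrr25 in each. Include the usual controls lacking kinase and lacking substrate, which identify background labelling and bands from the kinase itself.
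3. Start the reactions with the same radiolabelled ATP mixture and incubate them at the same temperature.
4. Withdraw equal samples at several times, and stop each in SDS sample buffer.
5. Separate the proteins by SDS-PAGE, stain the gel, dry it and expose it to a phosphor screen.
6. Measure each Ltv1 band, subtract the background and divide by the amount of stained Ltv1 in that lane.
7. At a time when incorporation is still rising linearly, divide the mutant value by the wild-type value. Average this ratio across independent reactions.

The ratio gives the share of labelling that persists without the six serines, and that remaining signal comes from sites elsewhere in the protein. Run the assay with the two planned substrates, and report a large reduction as evidence that the cluster is a major Hrr25 target in vitro.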